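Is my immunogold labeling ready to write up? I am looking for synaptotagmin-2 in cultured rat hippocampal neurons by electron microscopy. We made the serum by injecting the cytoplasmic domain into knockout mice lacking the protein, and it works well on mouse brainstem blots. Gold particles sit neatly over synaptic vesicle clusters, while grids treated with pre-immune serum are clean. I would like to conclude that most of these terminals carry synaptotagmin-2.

Best answer: Not yet, because synaptotagmin-1 occupies the same vesicles and is plentiful in hippocampal neurons. Your immunized mice expressed it, but that does not guarantee that they made no antibodies against it. Any such antibodies would have appeared after the pre-immune bleed.

Above all, find out what your cultures contain. Mouse brainstem cannot tell you about rat hippocampus. Blot cultures of the same age beside brainstem and probe for the family members, including purified standards so that you can compare amounts. Roughly, the target's share of the gold is T/(T + rP), with T the target abundance, P the paralog abundance and r the relative reactivity toward the paralog. With T near zero, even slight cross-reaction could explain every particle.

Next, process verified knockdowns of each protein alongside control cultures. Gold that survives thorough depletion of synaptotagmin-2 but disappears with synaptotagmin-1 belongs to the latter. In that event, adsorb the serum against purified synaptotagmin-1 and retest it. For now, you can say that the serum labels vesicle clusters.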